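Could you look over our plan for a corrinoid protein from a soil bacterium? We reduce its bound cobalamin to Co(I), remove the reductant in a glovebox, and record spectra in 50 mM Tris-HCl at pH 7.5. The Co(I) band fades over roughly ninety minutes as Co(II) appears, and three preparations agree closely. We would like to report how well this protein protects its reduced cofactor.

Compare buffers before crediting that timescale to the protein. CarH-bound Co(I) becomes Co(II) faster in Tris than in phosphate, and replicates cannot expose such an effect. Whether your protein behaves likewise needs testing. Exchange half thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. Run both halves with matched pH, ionic strength, temperature, degassing and reduction. Fit each Co(I) trace, if exponential, to A(t) = A∞ + ΔA·exp(−kt). Report ln(2)/k with its buffer, treating even the longer half-life as a lower bound on what the protein can sustain.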